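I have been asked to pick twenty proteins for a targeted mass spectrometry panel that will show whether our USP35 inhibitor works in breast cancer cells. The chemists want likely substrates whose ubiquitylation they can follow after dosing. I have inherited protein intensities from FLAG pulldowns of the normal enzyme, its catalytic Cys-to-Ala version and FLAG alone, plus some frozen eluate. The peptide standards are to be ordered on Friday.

The alanine in that inactive bait catches my eye. Such a mutant may hold free ubiquitin in its active site and so lose substrates that the normal enzyme binds. If I fill the panel by ranking mutant over wild type, I could order standards for everything except the proteins we need.

I will therefore build the pool from two tests, wild type against FLAG and mutant against FLAG, accepting twofold enrichment at a 5% false discovery rate in either. Bait-normalised log2(mutant/wild type) will only label the hits. Anything consistently found with wild type alone stays eligible.

Plugging is an inference from blots of one other enzyme, so I should check ours. I will probe the spare eluate for ubiquitin, keeping 8–17 kDa on the gel. Strong mono- or di-ubiquitin bands confined to the mutant would move the wild-type-only binders to the top of my order.

I must also tell the chemists that these are binding candidates. Each needs confirmation and a deubiquitylation assay before it can report on their inhibitor.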